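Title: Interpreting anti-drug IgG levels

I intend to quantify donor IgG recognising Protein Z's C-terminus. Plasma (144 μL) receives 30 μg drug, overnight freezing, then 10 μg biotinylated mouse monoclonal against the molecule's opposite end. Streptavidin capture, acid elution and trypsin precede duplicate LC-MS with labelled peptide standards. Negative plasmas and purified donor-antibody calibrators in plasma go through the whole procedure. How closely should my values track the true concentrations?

My readout counts human IgG peptides recovered from the beads, so I need that IgG to arrive through the drug. Could donor antibodies block capture? They bind the C-terminus and the monoclonal binds the opposite end. Competition would require those ends to lie close together in the folded protein, which nothing here suggests, and it would also show as poor calibrator recovery.

I next check capacity. Ten micrograms of monoclonal offers roughly 130 pmol of sites, while 30 μg of drug is 600 pmol if I assume 50 kDa. I may therefore capture only a fraction of the complexes. But the added drug fixes that fraction similarly in samples and calibrators, so it mainly costs sensitivity. The calibrators also cover freezing, elution and digestion losses that labelled peptides alone would miss.

What would I see without any anti-drug antibody? Some plasma IgG will stick to the beads, and my negative plasmas measure that floor. An occasional donor may have anti-mouse antibodies that bind the capture reagent directly. These would matter mostly near the cutoff, and I could check a suspect result by omitting the drug.

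I expect my values to track true concentrations well within the calibrated range, to roughly 20–30% as a working estimate, with no systematic loss from epitope competition. Agreement will loosen near background or for antibodies binding much more weakly than the calibrator, so I would report calibrator-equivalent IgG concentrations.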